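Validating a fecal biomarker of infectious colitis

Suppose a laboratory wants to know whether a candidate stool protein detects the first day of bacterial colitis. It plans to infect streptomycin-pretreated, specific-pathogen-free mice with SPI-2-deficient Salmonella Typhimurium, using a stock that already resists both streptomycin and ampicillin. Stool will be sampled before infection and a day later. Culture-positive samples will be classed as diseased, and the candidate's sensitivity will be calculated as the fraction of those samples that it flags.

A sensitivity calculated this way could condemn a good marker for missing disease that was scarcely there. Streptomycin-pretreated mice can shed a SPI-2 mutant abundantly while showing almost no inflammation on the first day, so a positive culture is the wrong standard for colitis.

Ampicillin supplies the inflamed animals that validation requires, with day-one fecal lipocalin-2 some 100 times higher. This contrast depends on the gut microbiota and is absent from germ-free mice. Increased early expression of the SPI-1 invasion genes is probably partly responsible.

Administer one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water to all animals, including any uninfected controls. Take baseline stool 24 hours later, then gavage the infection group with 5 × 10^7 CFU of the resistant stock. The following day, measure the candidate, CFU and lipocalin-2 together. Typical values are 10^9 CFU/g and 10,000 ng/g lipocalin-2, compared with a working inflammation cutoff of 200 ng/g.

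The laboratory should therefore adopt ampicillin and calculate sensitivity among mice whose inflammation has been independently confirmed.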